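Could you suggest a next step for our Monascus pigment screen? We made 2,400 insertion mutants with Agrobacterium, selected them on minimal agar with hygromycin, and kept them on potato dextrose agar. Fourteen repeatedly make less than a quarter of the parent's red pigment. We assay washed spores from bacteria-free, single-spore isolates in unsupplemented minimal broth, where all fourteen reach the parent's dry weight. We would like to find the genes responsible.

Go ahead and map the insertions. Screens like yours can mislead when nutrient-requiring mutants survive selection, possibly fed by neighboring hyphae or bacteria, and then make little pigment because they barely grow. Your purified strains reach normal dry weight alone in minimal broth, so that explanation does not apply, and nutrient rescue tests are unnecessary. Treat them as pigment mutants. Check insertion copy number, recover the DNA flanking each insertion, and confirm each candidate gene by complementation or by deleting it independently in the parent.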